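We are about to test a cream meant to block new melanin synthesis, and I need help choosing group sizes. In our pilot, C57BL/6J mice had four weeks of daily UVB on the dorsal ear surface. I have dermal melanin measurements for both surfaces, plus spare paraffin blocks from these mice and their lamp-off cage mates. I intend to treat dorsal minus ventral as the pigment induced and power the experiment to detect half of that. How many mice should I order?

Recalculate the effect against the lamp-off mice before ordering any animals. Repeated dorsal UVB can push ventral dermal melanin below normal while the combined amount barely changes. Your subtraction could then be about twice the real dorsal gain, leaving you with roughly a quarter of the mice needed at a given variance.

Cut both sets of blocks, stain and threshold them together, and obtain each mouse's dermal melanin area per millimeter of ear. Compare dorsal with control dorsal, ventral with control ventral, and sum with control sum, giving confidence intervals. This also checks the ventral decline, which is known from just one laboratory.

For 80% power at a two-sided 5% level, allow about 16 × (SD/d)² mice per group. Here d is half the dorsal gain over controls, and SD is the between-mouse standard deviation of dorsal values.

If the sum has not risen, you have no demonstrated net dermal gain for the cream to block. Consider epidermal melanin as the endpoint in that case, and retain shams in the main experiment.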